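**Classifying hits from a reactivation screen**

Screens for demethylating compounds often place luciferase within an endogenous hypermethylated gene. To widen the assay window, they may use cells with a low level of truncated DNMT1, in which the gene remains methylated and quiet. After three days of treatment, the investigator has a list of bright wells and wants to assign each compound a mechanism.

Labeling every hit hypomethylating would misclassify histone-directed compounds. In these cells, EZH2, EED or class I HDAC inhibitors alone can lift the signal roughly tenfold or more without removing methylation. Silencing is already weakened, probably through loss of DNMT1's scaffolding role.

Bisulfite-sequence the promoter after treatment with each hit. Induction with unchanged methylation suggests chromatin-mediated derepression. Retest in parental or UHRF1-hypomorphic cells, where such compounds should act much more weakly. Because support is limited to one allele and cell background, calibrate your own line with known inhibitors.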